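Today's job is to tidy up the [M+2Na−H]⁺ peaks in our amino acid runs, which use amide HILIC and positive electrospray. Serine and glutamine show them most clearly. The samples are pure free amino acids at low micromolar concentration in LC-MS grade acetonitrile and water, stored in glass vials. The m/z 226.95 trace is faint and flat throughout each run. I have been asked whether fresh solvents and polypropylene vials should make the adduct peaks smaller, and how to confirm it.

I expect smaller adduct peaks, provided the vials or solvents are supplying the sodium.

I would hesitate if these were plasma extracts. Plasma delivers a broad sodium band that heavily suppresses ionization, and removing most of it can raise the adduct areas of polar amino acids eluting behind it. That reversal needs substantial suppression to begin with.

My samples are clean standards, and the flat, faint cluster trace shows no such band. Trace sodium can form adducts without appreciably reducing ionization efficiency. Lowering it should therefore cut the adduct fraction, and the area along with it.

I will make the same standard mixture from fresh solvents in polypropylene vials and inject it alternately with a matching preparation in glass, keeping the concentration, injection volume and source settings fixed. Then I will compare adduct and protonated areas separately. If the adducts fall, I will adopt the change. If they persist, I will replace the mobile phase and flush the lines. I have no reason to add a cartridge or map suppression for this job.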